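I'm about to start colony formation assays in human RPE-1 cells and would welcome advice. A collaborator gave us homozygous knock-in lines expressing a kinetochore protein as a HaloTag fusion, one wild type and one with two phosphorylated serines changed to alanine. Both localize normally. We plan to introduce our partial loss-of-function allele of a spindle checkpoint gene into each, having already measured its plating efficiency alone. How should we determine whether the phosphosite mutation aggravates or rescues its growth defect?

Begin with unmodified RPE-1 cells and install just the two alanines. In the donated line, Halo and the substitutions could jointly impair growth even if the substitutions alone would rescue it. Neither normal localization nor a healthy wild-type fusion excludes that, because the fusion may become disruptive only on the mutant protein.

Edit the endogenous gene without leaving a tag or cassette. Confirm both substitutions on both copies, sequence the entire coding region through the natural stop, and check for the expected mitotic phenotype. Only then add the checkpoint allele. Plate several independent double-mutant clones alongside both single mutants and parental cells, under conditions that leave room for better or worse survival. Compare the double's relative plating efficiency with the product of the singles' values: lower suggests enhancement, and growth above the checkpoint mutant alone indicates rescue. Film cells separately if mitotic timing matters.

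This precaution stems from a single yeast case that is not fully published. Adding the checkpoint allele to both Halo lines as well would show whether it applies to your protein.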